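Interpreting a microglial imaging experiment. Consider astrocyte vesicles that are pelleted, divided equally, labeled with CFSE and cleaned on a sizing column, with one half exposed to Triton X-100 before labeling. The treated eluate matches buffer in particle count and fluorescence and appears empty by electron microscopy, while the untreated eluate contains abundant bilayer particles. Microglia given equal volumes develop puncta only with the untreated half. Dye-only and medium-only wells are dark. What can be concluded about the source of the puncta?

A detergent control misleads when vesicles survive treatment or protein aggregates remain, because either can carry CFSE through the column and form puncta. Here, the treated eluate holds neither detectable particles nor excess fluorescence, so the treatment and cleanup did their job.

The ordinary reading therefore applies. Measure fluorescent area above the blank threshold, subtract the dye-only value from each condition, and express treated signal as a percentage of untreated signal. Report that the puncta come from a detergent-sensitive source, consistent with vesicle uptake. No stronger lysis or additional purification is needed for this conclusion.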